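A biochemist naturally assumes that an antibody against doubly phosphorylated myosin light chain reports two phosphates. Yet on blots, one such antibody also detects a mutant carrying just one. It probably depends mainly on that phosphate, which seldom occurs alone in normal samples.

An immunologist likewise trusts F4/80 and CD68 to identify macrophages. In inflamed mouse skin, however, both can appear on cells that carry a neutrophil marker and probably have a different origin, inflating the macrophage count. Each label seems exclusive until it meets something it was never tested against.

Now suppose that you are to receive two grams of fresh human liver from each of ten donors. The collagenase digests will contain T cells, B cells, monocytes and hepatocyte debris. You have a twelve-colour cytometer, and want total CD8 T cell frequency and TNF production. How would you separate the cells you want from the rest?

Habit from blood says to discard everything bearing CD14. That trusts CD14 as our colleagues trusted their antibodies, and here the unexpected bearer is the T cell itself. Liver CD8 cells can acquire CD14, apparently from myeloid cells, and those that do are strong cytokine producers. Calling them monocytes would lower both your measurements, by different amounts in different donors.

So record CD14 in its own channel. Dump CD19, take strict live singlets, and let scatter and CD3 remove the monocytes. Only after gating CD8 cells should you display CD14, using a fluorescence-minus-one control. Laboratories report differing frequencies, so measure the fraction in every fresh sample, and report the total alongside both subsets.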